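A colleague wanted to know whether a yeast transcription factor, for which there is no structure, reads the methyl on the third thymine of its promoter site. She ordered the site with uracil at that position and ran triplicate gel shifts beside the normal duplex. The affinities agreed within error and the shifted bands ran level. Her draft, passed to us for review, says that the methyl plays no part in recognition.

Compare C:G with 5-methyl-C:G at that position before keeping this claim. A complex can rearrange around uracil, apparently regaining the lost energy without changing gel mobility. Calculate RT ln[Kd(C)/Kd(5-methyl-C)] from replicates, and run DNase I footprints of the thymine, uracil and methylcytosine duplexes, both free and saturated. Rescue by methylation with a normal footprint supports recognition, while uracil-specific changes seen only with protein reveal a different complex. Nobody knows how common this is. For now, write that uracil has little net effect on affinity and that contact remains unresolved.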